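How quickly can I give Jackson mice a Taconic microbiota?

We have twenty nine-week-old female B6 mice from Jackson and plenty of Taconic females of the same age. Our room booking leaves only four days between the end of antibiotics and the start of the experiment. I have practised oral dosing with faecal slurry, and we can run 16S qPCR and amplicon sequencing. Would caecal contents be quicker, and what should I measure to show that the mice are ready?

Skip the slurry and let each recipient live with a Taconic female. That usually gives a donor-like community in around one day. Gavage feels more reliable because you control the dose, but it needs around a week even with a second dose, and caecal contents are no quicker. The benefit is mostly speed, as the two routes converge later.

Here is how to fit it into your booking.

1. Before treatment, save stool from both colonies. Set aside untreated controls from each, plus mice that will get antibiotics alone.
2. Put ampicillin and neomycin at 1 g/L each and vancomycin at 0.5 g/L in the recipients' water for seven days.
3. Give ordinary water for one day.
4. Set up one recipient and one untreated donor per fresh cage, with everything they eat, drink and bed on autoclaved. Leave them together around the clock.
5. Take stool after one day, three days and then every week. Day three is a sensible start for your experiment.
6. Treat all groups the same regarding companions. Separation before two weeks is untested, and remaining donors share any special diet.

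Readiness has to come from sequencing. Total copies bounce back roughly four days after antibiotics even in mice given nothing, which is exactly when you would be checking.

From untreated mice, calculate log2(abundance ratio) + log2(prevalence ratio) per variant, both as Taconic over Jackson. Require adjusted differential-abundance P below 0.05, then use above 4 for donor markers and below −4 for native ones. Ready mice have most of the former and few of the latter. Also check unweighted UniFrac against both concurrent untreated groups, and keep checking, because resemblance may fade. "Not significantly different" does not mean equivalent.

The timing evidence is from a single facility, so try it locally. If you ever reverse or change colonies, pilot each direction for four weeks. Gavage can fail completely one way despite antibiotics, and you cannot assume cage sharing will do better.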